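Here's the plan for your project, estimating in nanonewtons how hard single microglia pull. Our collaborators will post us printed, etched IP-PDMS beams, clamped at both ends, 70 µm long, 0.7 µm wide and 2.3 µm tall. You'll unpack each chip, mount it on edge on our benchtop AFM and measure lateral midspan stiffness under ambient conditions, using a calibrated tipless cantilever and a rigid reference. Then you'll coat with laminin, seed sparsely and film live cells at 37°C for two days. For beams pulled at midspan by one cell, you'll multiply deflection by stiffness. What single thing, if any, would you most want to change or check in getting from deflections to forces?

The multiplication assumes that the beam a cell pulls has the stiffness you measured. Changes from printing, etching and posting precede calibration, so they are included. Mounting on edge tests the right direction, the rigid reference lets you subtract cantilever bending, and selecting single cells at midspan matches the loading position.

After calibration, though, the beam is coated, immersed and warmed. A thin laminin layer probably adds little stiffness, and warming alone changes a rubber's modulus only modestly. Changes in length matter much more, because the clamps turn any expansion or shrinkage into axial stress. Compression softens the beam sideways, while tension stiffens it.

For a beam clamped at both ends, the buckling strain is about 3.3 times the square of width over length. Your ratio is 0.01, giving only 0.03%. If IP-PDMS expands roughly like ordinary silicone, at 0.02 to 0.03% per degree, warming by 15°C on a rigid chip supplies 0.3 to 0.45%, around ten times that threshold. That coefficient is an assumption, and residual tension from fabrication may prevent buckling, but then the tension itself contributes heavily to stiffness and warming relaxes it. Uptake from the medium or leaching of uncured material could shift it further. Even a beam that looks straight could have a very different stiffness in culture.

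The risk I'd act on is that the dry calibration misstates your forces, possibly severalfold. Calibrate the laminin-coated beams after equilibration in culture medium at 37°C, and keep them wet afterwards. Record force against deflection over the range the cells produce and convert using that curve, since stretching makes the response nonlinear as deflection approaches the 0.7 µm width. Remeasure a few cell-free beams after two days in warm medium to check that the calibration lasts through filming.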